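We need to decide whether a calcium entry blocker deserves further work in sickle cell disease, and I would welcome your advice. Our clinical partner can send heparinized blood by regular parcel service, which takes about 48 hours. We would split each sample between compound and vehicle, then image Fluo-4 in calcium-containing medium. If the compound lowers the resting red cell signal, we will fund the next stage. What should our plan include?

Your decision hinges on transport. Two days at ambient temperature in heparin or EDTA leaves red cells depleted and leaky, so you could end up judging the compound against storage damage. A vehicle control shares that damage and cannot remove it.

Collect into properly filled citrate-phosphate-dextrose-adenine (CPDA) tubes, cool them at once and send them at 4°C, protected from freezing, with matching healthy blood. Binding plasma calcium has little effect on fresh baselines, whereas conserving energy and membranes seems to keep them stable for up to three days.

Wash and load with glucose and calcium present, then read at a fixed time after any overshoot settles. Look for loss of fragile cells: percent hemolysis is 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin.

Experience differs among labs, and sickle cells may decline faster than healthy ones. First test both fresh and daily for three days with periodic shaking, dividing by each donor's starting value. Unless drift is small beside a worthwhile drug effect, run the assay at the clinic.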